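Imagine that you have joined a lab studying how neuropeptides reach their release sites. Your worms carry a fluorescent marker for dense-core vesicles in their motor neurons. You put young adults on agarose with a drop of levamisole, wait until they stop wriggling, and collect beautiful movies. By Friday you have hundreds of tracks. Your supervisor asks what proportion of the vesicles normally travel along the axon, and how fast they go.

First, film some worms with and without the drug inside the same membrane device, at the same pressure. That comparison isolates what levamisole does. Add a third group on your usual drugged pads, and match all three for age.

Why can't you just average Friday's tracks? Because any effect of the drug is in every one of them. For mitochondria in larval touch neurons, 3 mM levamisole roughly doubles the share that move, with or without compression. Yet their anterograde speed falls by about a quarter. Count movers and you would say transport increased. Time them and you would say it declined. The evidence is narrow and the mechanism unknown, so you cannot borrow those factors for vesicles. You have to measure.

Next, settle your scoring rules. Choose one axonal region, one movie length, and one threshold. For mitochondria at three frames per second, at least 0.6 μm over five frames works, but vesicles may need faster imaging and their own cutoff. Make sure that stationary spots never jitter past it, and that you see faint spots equally well in all groups.

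Now calculate, worm by worm. The moving fraction is movers divided by all vesicles. For flux per hour per 100 μm, multiply the movers by 100, then divide by hours filmed times micrometers watched. Report flux and speed separately for each direction.

Compare the fractions by analysis of variance, correcting your pairwise tests. Fifteen animals per group is a sensible start for a twofold effect, but let your pilot variance set the number for flux. Where does the drug-plus-device group land? Beside the pads, it points to the drug. Beside the device alone, it points to mounting.

Give your supervisor the drug-free values, labeled as coming from restrained worms. If later experiments need levamisole, match dose and exposure, and never mix those movies with untreated ones.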